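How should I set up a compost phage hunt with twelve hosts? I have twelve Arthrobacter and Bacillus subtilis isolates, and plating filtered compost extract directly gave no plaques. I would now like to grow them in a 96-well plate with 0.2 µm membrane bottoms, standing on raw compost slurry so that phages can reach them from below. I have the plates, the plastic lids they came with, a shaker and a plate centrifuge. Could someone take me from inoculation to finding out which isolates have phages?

Best answer: Get some adhesive PCR film, because the supplied lids are not enough. A loose lid seems sensible for aerobes, but the slurry does not reliably replace liquid lost from the wells. Expect lower broth titres and possibly nothing from soft agar. You don't need evaporation to pull phages upward, as they cross into closed wells anyway, and restricted air does not prevent enrichment.

1. Take the underdrain off the plate.
2. Inoculate medium containing 1 mM CaCl2, using about 10^5 CFU/mL for fast growers and more for slow ones.
3. Set up every isolate in both broth and 0.5% agar. Agar helps some phages considerably and makes no difference to others.
4. Rub the film firmly onto each well rim without loading the membranes. Leave no gaps or pinholes. This step matters most. Avoid breathable film unless you validate it, since it permits both evaporation and drainage.
5. Stand the membranes on the slurry in a tray, add its lid, and Parafilm the joint.
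6. Incubate as your isolates prefer. A reasonable start is 68 hours at 20 °C and 100 rpm.
7. Stir 100 µL of phage buffer into each agar well. Move all enrichments to a new filter plate with its underdrain attached, spin into a collection plate at 2,000 × g for 10 minutes, and do plaque assays.

Before the real hunt, put a known phage in the tray at 10^6 PFU/mL and divide each final well titre by the tray titre. About one without bacteria means phages get through, and well above one with their host means they multiply. Check volumes before and after, too. If they fall, repair the seal before believing a negative.

The advantage over lids rests on one phage-host pair, and its mechanism is unsettled. If an isolate struggles under film, or you skip shaking, test that condition with a spiked tray.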